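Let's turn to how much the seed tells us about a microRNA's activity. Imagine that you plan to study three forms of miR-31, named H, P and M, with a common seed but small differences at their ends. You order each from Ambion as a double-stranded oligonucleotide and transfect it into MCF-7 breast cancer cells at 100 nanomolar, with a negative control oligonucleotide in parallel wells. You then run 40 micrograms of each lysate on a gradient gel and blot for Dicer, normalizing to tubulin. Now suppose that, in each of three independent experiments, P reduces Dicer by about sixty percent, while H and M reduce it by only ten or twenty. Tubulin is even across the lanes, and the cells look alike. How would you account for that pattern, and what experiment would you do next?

We would conclude that the small differences at the ends make P a better repressor of Dicer, so the seed alone does not determine activity. Our next experiment would be a luciferase assay using the Dicer 3′ untranslated region, with and without mutations in the predicted miR-31 site.

The seed does most of the work of finding a target, but the ends help determine which strand Argonaute retains, how long that strand survives, and how it pairs beyond the seed. Any of these could favour P. Three concordant experiments, even tubulin and similar-looking cells make loading error or toxicity poor explanations.

We might wonder whether we are seeing the supplier's handiwork instead. However, all three duplexes come from the same maker in the same format, so its general design is common to them. Poor preparation would have to leave both H and M with only a small fraction of their stated activity, because 100 nanomolar is usually well above the dose a mimic needs. Ordinary variation in purity or yield is far too small for that.

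We therefore move on to mechanism, transfecting each isoform or the negative control with each reporter. If P represses the intact reporter most strongly, and mutation abolishes the effect, we have evidence that it acts directly through that site. If none represses it, we look for sites in the coding region or an indirect route to Dicer.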